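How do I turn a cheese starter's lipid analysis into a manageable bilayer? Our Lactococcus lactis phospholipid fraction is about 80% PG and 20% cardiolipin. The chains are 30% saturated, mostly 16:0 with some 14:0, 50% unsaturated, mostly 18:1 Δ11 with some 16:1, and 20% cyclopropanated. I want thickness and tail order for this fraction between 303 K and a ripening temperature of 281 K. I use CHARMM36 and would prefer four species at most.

Preserve your 30% saturation, and use oleoyl (18:1 Δ9) for the unsaturated chains even though your cells mainly make Δ11.

Simply picking abundant species can go wrong twice. A palmitoyl at every sn-1 position raises saturation to 50%, inviting gel formation at ripening temperature. Dropping the minor chains also removes irregularities that keep tails from lining up, so even a correctly saturated model can be too ordered. A kink closer to the middle disturbs packing more and can make up for this.

1. Keep every minor chain in your three class totals.
2. Assign palmitoyl to the saturated class, oleoyl to the unsaturated class and cy17:0 cis-9,10 to the cyclopropanated class. Putting the ring at position 11 encourages further ordering.
3. Fit headgroups and chains simultaneously. Each class fraction is Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the number of tails of that class and Nᵢ the total tails on lipid i. Cardiolipin has four.
4. For your numbers, use 32% POPG, 34% DOPG, 14% PG with two cy17:0 tails, and 20% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. Per 100 lipids, that gives 72 saturated, 120 unsaturated and 48 cyclopropanated tails out of 240. Two species deliberately have no saturated tail.
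5. Run this and a full-composition bilayer at several temperatures, including microsecond replicates at 281 K. Plot area, thickness and the fraction of trans tail dihedrals, comparing slopes as well as values. Look for departures from linearity at the cold end. As a loose guide, a trans fraction near 65% suggests some gel, while fluid bilayers tend to stay below about 62%.

Do not skip that last step. The approach comes from E. coli simulations, other groups' experience is mixed, and experimental thicknesses are often too uncertain to choose between models. Keep the full composition for permeability, compressibility or lipid sorting around proteins.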